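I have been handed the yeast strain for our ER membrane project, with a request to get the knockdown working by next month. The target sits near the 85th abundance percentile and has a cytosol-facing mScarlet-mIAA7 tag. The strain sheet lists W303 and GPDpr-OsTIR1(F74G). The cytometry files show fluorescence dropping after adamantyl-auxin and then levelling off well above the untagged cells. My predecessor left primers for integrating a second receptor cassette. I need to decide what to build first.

The GPD promoter on the strain sheet catches my eye. It already makes far more receptor than is needed, and that excess can itself leave target behind and increase degradation in untreated cells. A second cassette would push me further the wrong way.

I will replace GPD with ADH1 first, and build an RNR1 version alongside it. I cannot assume the promoter explains everything, since the penalty differs among proteins, so the old strain stays in as a reference.

Each growing culture gets 0.5 µM adamantyl-auxin, with readings F(t) at 0, 15, 30, 60, 90 and 120 minutes. Using untagged cells as B and the tagged, receptor-free parent as N, I will calculate the residue, (F(t) − B)/(F(0) − B), separately from the basal loss, 1 − (F(0) − B)/(N − B).

At this abundance, being in a membrane is no excuse for a plateau above 10%. I am aiming for about a tenth left at half an hour and under a twentieth at one hour. I will keep the lowest-residue strain whose starting level is acceptable.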